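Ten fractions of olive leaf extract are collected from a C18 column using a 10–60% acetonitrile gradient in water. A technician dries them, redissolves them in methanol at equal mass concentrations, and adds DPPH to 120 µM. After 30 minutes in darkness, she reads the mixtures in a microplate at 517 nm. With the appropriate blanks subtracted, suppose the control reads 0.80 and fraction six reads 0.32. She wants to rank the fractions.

**Question 1. Under what circumstances does a gradient distort a DPPH measurement?**

It does so when the radical itself is injected and separated in a water-rich reversed-phase run. Part of it becomes DPPH-H along the way, which can exaggerate inhibition or remove the peak. Such assays need a concentration high enough that the ratio of the two forms has reached a plateau.

**Question 2. Does the technician need to raise her concentration for that reason?**

No, she does not. Her gradient served to prepare the fractions and was finished before any DPPH was added. The radical was measured in wells, where 120 µM is a normal choice. Moving to millimolar levels would push the absorbance beyond the reader's useful range.

**Question 3. How should she obtain the ranking?**

She uses the standard expression, 100 × (control absorbance − sample absorbance)/control absorbance. For fraction six, this is 100 × (0.80 − 0.32)/0.80, or 60% inhibition. She treats the other nine likewise, averages any replicate wells, and orders the fractions by their inhibition at this dose and incubation time.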